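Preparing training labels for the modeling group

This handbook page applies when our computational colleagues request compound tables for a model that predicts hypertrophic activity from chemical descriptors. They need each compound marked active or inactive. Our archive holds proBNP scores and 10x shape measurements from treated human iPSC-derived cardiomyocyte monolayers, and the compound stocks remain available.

1. Mark imaging negatives "unknown." They can conceal two- to fivefold NPPA or NPPB induction, and the model would learn those mistakes.
2. Assign labels by qPCR after 24-hour treatment, measuring both genes because either may respond alone. Normalize to two references and calculate 2^−ΔΔCq against vehicle.
3. Include endothelin-1 and 10 nM bryostatin-1 to verify strong and moderate detection. Image both too, since sensitivity in our line needs checking.
4. Export "inactive" only when both controls respond and both upper confidence limits, across differentiations, sit below a cutoff set from vehicle variation. Withhold doubtful labels pending retesting.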